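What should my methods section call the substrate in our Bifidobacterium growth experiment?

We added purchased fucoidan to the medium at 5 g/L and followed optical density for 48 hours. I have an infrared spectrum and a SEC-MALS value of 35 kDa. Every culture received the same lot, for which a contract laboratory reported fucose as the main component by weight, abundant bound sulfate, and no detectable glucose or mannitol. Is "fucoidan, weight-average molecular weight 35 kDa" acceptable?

Yes, that description is fine. The name becomes doubtful when it rests only on a label, a size and general carbohydrate infrared bands. A powder lacking fucoidan can have all three, and mannitol or glucose in it could feed bacteria. Your contract laboratory found fucose and sulfate in the lot you actually used and detected neither of those other substrates, so you need no further identity work. Keep your wording, add the supplier, lot number and 5 g/L concentration, and cite the composition report. Then analyze the growth curves against your controls as usual.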